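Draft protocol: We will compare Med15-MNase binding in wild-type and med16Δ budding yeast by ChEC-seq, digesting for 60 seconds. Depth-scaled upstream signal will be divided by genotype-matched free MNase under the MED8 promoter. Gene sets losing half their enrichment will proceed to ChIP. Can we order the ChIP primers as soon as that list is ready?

Comments: Selection depends on a reference that shares the perturbation. If it responds, hits can arise from the divisor alone. Pull-downs suffer similarly when binding improves retention of the bait protein, so that dividing by recovered bait understates differences between partners.

Free MNase is your recovered bait. Mutation can increase its expression and cleavage, even after scaling, sending you after false losses. Before ordering:

1. Blot both proteins and overlay scaled control tracks across genotypes.
2. If either differs, divide each upstream 500 bp by the 500 bp centered on that gene's accessible, unbound transcription end site, within the same library.
3. Score free MNase separately as a negative control.
4. Order primers for sets whose fusion ratio falls while the control's remains low and stable.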